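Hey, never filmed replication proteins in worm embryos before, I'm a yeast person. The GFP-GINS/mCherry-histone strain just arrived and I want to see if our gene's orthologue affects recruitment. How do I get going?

Start by filming untreated embryos, then compare RNAi knockdowns. Soluble nuclear GINS masks the bound pool, so watch the maternal chromosomes just after meiosis II. Initiation defects keep them condensed longer, with GINS absent if assembly fails but persisting if helicase activation fails.

- Feed L4 larvae HT115 RNAi bacteria on plates containing ampicillin and 1 mM IPTG for 24 to 48 hours at 20°C. Include empty vector and cdc-45 controls.
- Dissect adults in an osmotically supportive medium, such as Shelton's, and mount without compression, because meiotic embryos are fragile.
- Take small confocal stacks every 10 to 15 seconds at low power, for about ten embryos per condition.

For an easier but indirect readout, co-deplete npl-4, which traps helicases on mitotic chromosomes, and compare with equally diluted npl-4 RNAi. Activation defects can also lower this signal, so judge recruitment from the early movies, without npl-4 RNAi. Freeze the strain now, and keep working stocks well fed.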